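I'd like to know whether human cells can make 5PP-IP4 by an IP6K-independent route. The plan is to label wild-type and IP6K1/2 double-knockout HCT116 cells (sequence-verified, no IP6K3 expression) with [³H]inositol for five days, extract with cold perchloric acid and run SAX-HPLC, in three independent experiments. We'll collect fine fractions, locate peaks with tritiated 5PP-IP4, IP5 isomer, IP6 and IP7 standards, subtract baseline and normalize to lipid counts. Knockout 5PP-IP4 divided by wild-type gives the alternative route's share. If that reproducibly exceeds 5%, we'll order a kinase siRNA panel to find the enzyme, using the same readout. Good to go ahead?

The ratio treats the peak at the 5PP-IP4 position as the same substance in both cell lines. In wild type, that assignment is plausible, since IP6Ks readily phosphorylate IP5. In the knockout, the known source is gone, so whatever else elutes there could make up the entire peak.

Leftover IP6K activity doesn't worry me much, given verified knockouts and no IP6K3. Five days should bring labelling close to equilibrium, and lipid counts handle differences in cell number and uptake. Fine fractions and the standards should distinguish the IP5 isomers, IP6 and IP7. But none of those standards tells me where other PP-IP4 isomers run. They carry the same number of phosphates and may coelute on SAX, while tritium reports only the inositol ring. A different kinase could well put its phosphate at a different position. The knockout retains PPIP5Ks, for instance, which act at position 1, so some 1PP-IP4 is a credible risk.

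Such a peak would survive baseline subtraction and reproduce in all three experiments. With wild-type 5PP-IP4 already scarce, very little would be needed to exceed 5%. The siRNA panel would then inherit the mistake, since silencing the kinase that makes the other isomer would lower the peak and look like a convincing hit.

Even genuine 5PP-IP4 would not make the ratio a share of synthesis. Losing IP6Ks depletes 5-IP7, which competes for the same DIPP phosphatases, and may shift precursor pools. The ratio therefore measures the pool remaining under altered turnover.

I would go ahead with the labelling, but make the siRNA order depend on identifying the residual peak. If it exceeds 5%, I would analyse a scaled-up, unlabelled knockout extract by capillary electrophoresis with mass spectrometry, spiked with heavy-isotope 5PP-IP4, under conditions shown to separate it from 1PP-IP4 and the other positional isomers. If the material is 5PP-IP4 and still clears the threshold, order the panel. If it is another isomer, or the isomers cannot be separated, hold the order, because an independent route to 5PP-IP4 has not been shown.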